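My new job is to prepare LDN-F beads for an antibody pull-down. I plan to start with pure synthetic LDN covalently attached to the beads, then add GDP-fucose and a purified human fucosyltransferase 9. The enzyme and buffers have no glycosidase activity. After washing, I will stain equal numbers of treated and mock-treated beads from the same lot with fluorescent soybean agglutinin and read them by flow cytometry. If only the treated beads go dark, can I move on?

I need to ask what could make a bead go dark. The lectin reports exposed GalNAc, so the sugar could be masked by fucosylation, or there could be less of it on the bead.

The second possibility is the one I would worry about if I were making LDN-F by transient expression in Nicotiana benthamiana. In those leaves, the hybrid sialTnFucT9a abolishes binding while leaving a substantial share of branches as fucosylated GlcNAc with no GalNAc. I would need glycan spectra and a glycosidase digest to know what I had made.

My enzyme has a similar name, but my acceptor is finished LDN before the reaction starts. Every glycan already has its GalNAc, and my purified reagents contain nothing that removes it. The covalent attachment holds through washing, and using one bead lot keeps the loading equal. That leaves masking by fucose.

I will stain both samples together and compare their median fluorescence at the same settings. If the mock beads stay bright and the treated beads fall to background, I will conclude that they are fucosylated and start the pull-down.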